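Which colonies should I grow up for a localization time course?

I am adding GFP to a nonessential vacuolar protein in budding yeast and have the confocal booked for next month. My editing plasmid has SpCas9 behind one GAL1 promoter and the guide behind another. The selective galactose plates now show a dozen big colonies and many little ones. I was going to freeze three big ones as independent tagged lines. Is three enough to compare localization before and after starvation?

Three is reasonable, provided they carry the tag, so start from the little colonies. Your two GAL1 promoters can recombine, probably discarding editing machinery while keeping the marker. Those cells avoid the burden of editing and tend to form big, untagged colonies. Correct clones can be small even with a harmless tag. Pick eight to twelve small, isolated colonies, run PCR with primers outside the donor arms, and sequence the clean positives. Remove the plasmid and check growth against the parent before freezing three for imaging.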